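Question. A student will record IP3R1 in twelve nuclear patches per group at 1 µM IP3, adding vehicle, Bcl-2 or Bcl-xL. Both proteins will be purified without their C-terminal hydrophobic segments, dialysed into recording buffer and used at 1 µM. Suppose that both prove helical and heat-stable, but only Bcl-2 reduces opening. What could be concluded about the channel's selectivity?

Model answer. Shortened molecules are being asked to speak for complete ones. An interaction often draws strength from components outside the obvious binding site, which add contacts or hold the partners in place, so a minimal test can reject a real partner. Certain small antibody fragments illustrate this: they touch both a receptor and a bound drug, and score as non-binders on drug-free cells.

Here the absent component is the membrane anchor. It may concentrate the protein, orient it or contact the channel, though none of these is established. The experiment would understate Bcl-xL's activity and suggest, wrongly, that the channel responds only to Bcl-2. It would establish a difference between two fragments and nothing more.

In fact, purified Bcl-xL inhibits IP3R1 when it has its anchor, while Bcl-2 happens to tolerate the deletion. Stability is no defence, since anchorless Bcl-xL melts at a higher temperature than the active form. The student should prepare residues 1–233, exclude tail clipping by intact mass, and show that about 20 nM halves Bax-mediated dye release from liposomes. That batch should then be compared at 0.1, 0.3 and 1 µM with vehicle and both truncations.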